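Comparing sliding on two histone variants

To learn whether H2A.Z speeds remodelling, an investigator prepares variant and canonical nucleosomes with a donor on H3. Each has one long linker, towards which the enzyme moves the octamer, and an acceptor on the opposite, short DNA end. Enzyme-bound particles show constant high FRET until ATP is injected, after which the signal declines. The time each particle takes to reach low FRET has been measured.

The acceptor lies on exiting DNA and never has to enter the core, so the declines can be read as sliding. Exclude bleaching and blinking, select one donor labelling class, and compare the two distributions of times directly.

Trouble can arise with internal entry-side dyes, which may provoke failed attempts. Evidence is mixed, so check those constructs against unlabelled nucleosomes in a sliding gel. In that layout, binding alone can also give about half the rise and similarly frequent resets. Here the dye moves outward and the change awaits ATP, so the ordinary analysis stands.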